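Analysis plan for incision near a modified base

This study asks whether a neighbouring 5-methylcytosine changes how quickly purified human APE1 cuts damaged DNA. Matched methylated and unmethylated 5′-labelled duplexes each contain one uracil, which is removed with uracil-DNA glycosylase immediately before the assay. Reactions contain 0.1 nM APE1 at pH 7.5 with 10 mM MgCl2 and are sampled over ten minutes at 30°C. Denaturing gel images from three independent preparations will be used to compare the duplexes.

Compare initial cleavage rates in the standard buffer as planned, using the existing 5′ label. A second buffer becomes necessary when the abasic sugar itself carries an adduct such as a peptide-thiazolidine, because high magnesium can then make a cleavable lesion appear resistant. Here, glycosylase treatment leaves an ordinary abasic site, and the methyl group sits on another nucleotide. These conditions suit that substrate, and there is no attached peptide to trace with a 3′ label.

For each lane, we will divide product intensity by the sum of product and intact strand. We will subtract the matching APE1-free value, since abasic DNA can break during handling. An alkali-treated aliquot will verify complete uracil removal, so that unconverted DNA is not mistaken for slow incision.

We will fit the early linear portion of each time course, sampling sooner if cleavage is too fast. The outcome will be the ratio of methylated to unmethylated rates within each preparation, summarised with its uncertainty. Conclusions will specify the buffer and apply to this sequence context with purified enzyme.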